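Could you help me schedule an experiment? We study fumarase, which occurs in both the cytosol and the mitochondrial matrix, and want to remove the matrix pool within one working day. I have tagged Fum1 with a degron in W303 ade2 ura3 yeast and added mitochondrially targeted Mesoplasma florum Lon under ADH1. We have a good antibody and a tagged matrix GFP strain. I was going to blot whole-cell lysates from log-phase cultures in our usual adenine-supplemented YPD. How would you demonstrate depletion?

Build the day around a shift to low adenine. Although ADH1 expresses the protease constitutively, ade2 cells show degradation only when adenine is scarce and growth slows. Your proposed cultures would probably retain Fum1.

1. Prepare a base of 0.67% yeast nitrogen base without amino acids, 380 mg/L leucine, 76 mg/L each of uracil and the remaining standard amino acids, and 7.6 mg/L para-aminobenzoic acid.

2. Grow your strain, the GFP reporter, and protease-free and degron-free controls at 30°C in this base with 2% glucose and 50 mg/L adenine. At OD600 1.2–1.5, save uninduced samples.

3. Wash the cells to remove leftover adenine. Resuspend at about OD600 3 in base with 1% glucose and 0–2 mg/L adenine. This is the step that starts depletion. Keep another portion in high adenine as an uninduced control.

4. Sample every hour on the first run. Expect loss after 2–3 hours and plan to harvest around hour 4, adjusting for how Fum1 behaves. The adenine dependence is known chiefly from reporter imaging, so your target needs its own check.

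5. Before harvesting, look for reddening and confirm by microscopy that the tagged GFP has faded. Use controls from the same time point, since untagged mitochondrial GFP gets brighter during the shift. Vacuolar fluorescence in the mCherry channel can come from the pigment.

6. Isolate mitochondria, treat them with proteinase K to remove externally exposed protein, and blot for Fum1. In whole-cell lysate, cytosolic fumarase could conceal the loss. Success means less protected Fum1 than in equally loaded, equally shifted controls.

If you move on to physiology, replace the PIM1 coding sequence with the targeted protease. That arrangement is less efficient but gentler than ADH1 expression, which alters nucleoids and slightly impairs respiratory growth. Keep the adenine shift, and include a protease-only strain because Cox2 and mitochondrial DNA levels can change.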